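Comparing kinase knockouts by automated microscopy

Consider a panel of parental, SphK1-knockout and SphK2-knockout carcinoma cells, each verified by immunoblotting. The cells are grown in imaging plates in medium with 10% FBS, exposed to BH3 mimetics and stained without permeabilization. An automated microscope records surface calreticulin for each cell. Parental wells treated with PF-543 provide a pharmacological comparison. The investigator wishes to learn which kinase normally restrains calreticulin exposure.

Deleting an enzyme removes only the product that the enzyme itself would have made. Both kinases make sphingosine-1-phosphate (S1P), but serum supplies it too, and this external S1P can stimulate receptors and enter cells. An SphK1 knockout may consequently resemble its parent even when SphK1 matters. If PF-543 also works only at micromolar doses, which reach SphK2, genetics and pharmacology appear to agree. Both, however, may have been masked by the same medium.

The panel should therefore be tested in delipidated serum from the first plate. Seed in complete medium and allow 24 hours for attachment. Rinse, then apply all treatments in 5% delipidated FBS. Prepare matching wells in 5% ordinary FBS, preferably from the same lot.

Establish a submaximal stimulus separately for each medium, since delipidation can sensitize cells and leave little room for enhancement. A starting point in delipidated serum is 0.25 µM ABT-263 with 0.125 µM AZD-5991 for 20–24 hours. Include unstimulated wells of every genotype. In parental cells, titrate PF-543 with and without the mimetics, taking 100 nM as the principal test and regarding 5 µM as nonselective.

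Calculate two ratios within each medium:

Drug enhancement = signal with stimulus and PF-543 / signal with stimulus alone.

Knockout enhancement = stimulated knockout signal / stimulated parental signal.

Enhancement by both 100 nM PF-543 and SphK1 deletion in delipidated serum supports loss of SphK1 activity being sufficient there. SphK2 or off-target explanations gain weight when the micromolar requirement survives lipid removal despite verified SphK1 inhibition. A micromolar response in ordinary serum alone identifies neither isoform.

Masking by S1P is a plausible explanation with little direct evidence behind it. Delipidation removes many lipids and may change the free drug concentration. To test the explanation, restore albumin-bound S1P to the concentration measured in ordinary medium and look for loss of the enhancement. The findings may not extend to S1P-rich conditions in vivo.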